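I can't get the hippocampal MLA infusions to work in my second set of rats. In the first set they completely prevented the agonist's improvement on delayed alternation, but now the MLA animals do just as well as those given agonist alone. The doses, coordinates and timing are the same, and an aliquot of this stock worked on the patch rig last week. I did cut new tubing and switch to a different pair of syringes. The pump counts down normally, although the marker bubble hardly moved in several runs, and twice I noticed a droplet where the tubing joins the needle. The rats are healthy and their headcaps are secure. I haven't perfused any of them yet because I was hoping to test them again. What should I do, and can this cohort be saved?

The MLA most likely isn't reaching the brain, and the cohort can probably be saved. A stationary bubble and a droplet at the joint point to a delivery failure, so hold off perfusing. There are three things to check:

- A leaking connection is likeliest. The new tubing may be too wide for the needles or split at the end. Recut it squarely or replace it with the original size, and return to the old syringes if you can.
- A blocked injector or trapped air could stall flow, and a blockage can force fluid out at the joint. Flush or replace the injectors and refill the lines, leaving only a small marker bubble.
- The new syringes may have a different bore, so the pump delivers the wrong volume while counting normally. Enter the correct diameter and check that the pusher touches both plungers.

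To tell these apart, run each complete line on the bench at your usual rate, then dispense 5 µL of water into a tared tube, which should gain 5 mg. A wet joint means a leak, flow that returns with the injector removed means a blockage, and a consistently wrong volume with dry joints means the syringe setting. Briefly block the tip too, since a marginal joint may only leak under pressure.

Then retest after a washout of several days, counterbalancing vehicle, agonist alone and agonist plus MLA, to confirm that the agonist still improves performance. If further training has brought them near ceiling, lengthen the delay. Mark the bubble's position before each infusion (0.5 µL moves it about 2 mm in PE50 or 8 mm in PE10), leave injectors in for a minute afterward, and decide beforehand to exclude runs where either side fails. Keep total infusions to around six per site to limit damage.

If verified infusions still don't block the effect, check injector projection, then infuse dye before perfusing to assess placement and spread.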